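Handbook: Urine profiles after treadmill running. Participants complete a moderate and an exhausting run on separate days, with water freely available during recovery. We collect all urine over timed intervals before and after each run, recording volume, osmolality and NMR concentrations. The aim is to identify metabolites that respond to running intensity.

1. Examine peak fits in the most dilute specimens, and count results below the quantification limit for every interval and run. Software can fit noise. Exclude broadly unreliable metabolites, or use only comparisons where they are measurable.

2. Flag and retain occasional low readings, and censor nondetects. A substituted constant would turn into a trend when divided.

3. Plot log raw concentration against log osmolality, overall and within groups, since real responses can flatten pooled slopes. Slopes near one justify division. No cutoff is validated, so weigh slope uncertainty and assay precision.

4. Set aside narrow-range signals with slopes near zero, record why, and examine them undivided. If extra drinking lowers osmolality from 900 to 300, division makes them triple, imitating an intensity effect.

5. Divide the rest (µmol/L by mOsm/kg) and model the logarithms, because these compounds do dilute with the urine.

6. Revisit time courses resembling 1/osmolality. Also compare concentration × volume between runs over matching intervals, since normalized differences may not hold as excreted amounts.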